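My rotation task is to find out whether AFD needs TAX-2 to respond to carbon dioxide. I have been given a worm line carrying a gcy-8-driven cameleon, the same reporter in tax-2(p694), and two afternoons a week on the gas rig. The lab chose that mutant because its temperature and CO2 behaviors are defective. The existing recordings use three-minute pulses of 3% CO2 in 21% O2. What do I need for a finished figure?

Above all, I need the null, tax-2(ot25), carrying this reporter. The p694 lesion is in the promoter, and defective behavior does not prove that AFD lacks all function. Its late CO2 rise is enhanced, whereas the null loses that rise, so p694 alone would mislead me. Neither silences AFD entirely.

Because gcy-8 expression depends on tax-2, picking bright worms could lose my homozygotes. I will keep faint ones, sequence both alleles, and give the null longer exposures. Each mutant gets wild-type controls at its settings, with mock switches and 10–20 worms per genotype across several days.

A pulse average could cancel the dip against the rise, so I will compute (Rf − R0)/R0 from YFP/CFP three times, adjusting these windows on wild type.

| Phase | R0 | Rf |
|---|---|---|
| Dip | 30–10 s before onset | 10–30 s after onset |
| Rise | Final 30 s before onset | Final 30 s of CO2 |
| Spike | 16–8 s before removal | 8–16 s after removal |

Before writing "absent," I must check that a normal change would be detectable in faint cells. Why the alleles disagree is unresolved, and AFD-specific rescue would help test it.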